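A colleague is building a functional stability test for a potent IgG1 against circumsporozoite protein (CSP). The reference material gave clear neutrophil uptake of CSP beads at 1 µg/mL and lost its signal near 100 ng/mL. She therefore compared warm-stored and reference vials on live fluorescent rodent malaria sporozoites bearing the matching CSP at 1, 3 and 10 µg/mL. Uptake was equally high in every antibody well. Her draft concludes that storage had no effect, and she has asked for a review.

The conclusion is premature, because all three doses probably lie on the plateau. Beads can badly underestimate how well a CSP antibody opsonizes live parasites, for which low ng/mL amounts may be ample. A vial could lose most of its activity and still pass this test. At microgram doses, direct killing may also distort the readout. She should repeat the comparison as follows.

1. Move the whole titration down, which is by far the most important change. Begin about where the beads stopped responding, and test both vials at 125, 25, 5, 1, 0.2 and 0.04 ng/mL alongside wells without antibody.

2. Draw all parasites from one source, since midgut sporozoites may be engulfed more readily than those from salivary glands.

3. Fix the volume and parasite count. Available IgG molecules per parasite are roughly 4 × 10⁶ × concentration (ng/mL) × volume (µL) ÷ parasite count. With 10,000 parasites in 50 µL, the lowest dose supplies only about 800 each, so depletion is possible.

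4. Opsonize about 10,000 sporozoites per well at 37°C for 25 minutes. Add 10,000 neutrophils, centrifuge together, and incubate a further 25 minutes before measuring uptake.

5. If material permits, confirm coating with anti-human IgG and assess viability at the highest dose without neutrophils. An Fc-silent N297G variant should bring uptake back to baseline.

6. Lower the range if uptake stays high everywhere. Raise it, with viability checks, if the curve has not leveled off. Then narrow the steps around the midpoint and see whether the stored material needs a higher concentration for the same uptake.

The starting range rests on little direct evidence, and there is no established factor for converting a bead EC50 into a parasite EC50. Her own reference curve must show that the test responds to dose before she calls the vials equivalent.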